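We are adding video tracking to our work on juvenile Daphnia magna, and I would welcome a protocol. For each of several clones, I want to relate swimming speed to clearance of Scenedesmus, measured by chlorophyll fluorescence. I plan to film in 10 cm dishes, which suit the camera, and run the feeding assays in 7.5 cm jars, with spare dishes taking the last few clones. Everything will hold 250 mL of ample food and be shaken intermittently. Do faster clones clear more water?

The most useful change is to film and feed every clone in the same kind of vessel. Your dishes hold water about 3.2 cm deep and your jars about 5.7 cm, giving depth-to-diameter ratios near 0.3 and 0.75. Daphnia swim more slowly and clear less at the higher ratio. Speeds from dishes would therefore not describe the animals feeding in jars, and the clones fed in dishes would get an unearned advantage. Agreement in oxygen and blank fluorescence does not rule this out.

1. Adopt the dishes throughout, since the camera needs them, and fill each to the same depth. If they are scarce, run several blocks with every clone in each.

2. Match body size, animal number, starting food, lighting and shaking. Include grazer-free dishes in each block.

3. Film at a fixed delay after shaking, and record resting time as well as speed.

4. Resuspend before sampling, subtract the medium's background, and stay within the fluorometer's linear range.

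5. Obtain clearance by taking the natural logarithm of final grazer-free fluorescence divided by final grazed fluorescence. Multiply by volume, then divide by animal number and hours.

6. If jars must be used too, first choose the differences in speed and clearance that would affect your conclusion. Run one clone in both setups at once, with six grazed and six grazer-free vessels each and everything in step 2 matched.

7. Accept both setups under those conditions if the confidence intervals exclude differences that large. Add replicates if the answer is unclear. If the gap matters, stay with dishes, or put every clone in both and include geometry as a factor. This tells you whether the setups differ, though not why.

Then plot each clone's clearance against its speed, pairing only measurements made in the same setup.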